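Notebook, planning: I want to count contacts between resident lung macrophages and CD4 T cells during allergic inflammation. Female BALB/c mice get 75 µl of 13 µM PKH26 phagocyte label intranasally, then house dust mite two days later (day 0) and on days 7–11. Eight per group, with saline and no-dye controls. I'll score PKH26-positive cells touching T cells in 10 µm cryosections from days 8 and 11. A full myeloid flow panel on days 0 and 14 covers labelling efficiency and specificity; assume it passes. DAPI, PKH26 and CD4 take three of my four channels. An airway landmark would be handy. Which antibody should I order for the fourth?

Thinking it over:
EpCAM or CCSP would outline the airways, but before spending my last channel I should check what the other three leave ambiguous. Bronchiolar epithelium is already recognisable in DAPI as a closely packed row of nuclei around a lumen, so a landmark mostly buys convenience. CD3 would firm up T cell identity, though small, round, CD4-bright cells should be adequate in mouse lung. Dye dilution could cost me some dividing macrophages, but a bright label should survive a few divisions over thirteen days.

The harder question is whether red still means resident macrophage when I cut sections. Granting that the flow passes, it describes day 0, before inflammation, and day 14, three days after the last challenge. I image on days 8 and 11, when neutrophils and monocytes are arriving and can swallow leftover dye aggregates or dying labelled macrophages. By day 14, those neutrophils could have been cleared, and dendritic cells carrying dye could have left for the lymph node. Even a few red dendritic cells would matter, because they actively engage CD4 cells. Neither saline nor no-dye controls would expose this, and it would look like an allergen-induced rise in contacts.

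So the channel is better spent identifying the red cell. CD11c would include dendritic cells, CD68 would include recruited macrophages, and Ly6G would exclude only neutrophils. Siglec-F is high on resident alveolar macrophages and low or absent on dendritic cells and newly arrived monocytes. Eosinophils carry it too and will be plentiful, but they are smaller, with ring-shaped or lobed nuclei that DAPI should reveal.

Transient dye uptake is only a risk, but I'm fairly confident that covering it is worth more than a landmark. I'll order anti-Siglec-F directly conjugated to Alexa Fluor 647 and count contacts only for large PKH26-positive, Siglec-F-bright cells with unsegmented nuclei, finding the airways by morphology.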